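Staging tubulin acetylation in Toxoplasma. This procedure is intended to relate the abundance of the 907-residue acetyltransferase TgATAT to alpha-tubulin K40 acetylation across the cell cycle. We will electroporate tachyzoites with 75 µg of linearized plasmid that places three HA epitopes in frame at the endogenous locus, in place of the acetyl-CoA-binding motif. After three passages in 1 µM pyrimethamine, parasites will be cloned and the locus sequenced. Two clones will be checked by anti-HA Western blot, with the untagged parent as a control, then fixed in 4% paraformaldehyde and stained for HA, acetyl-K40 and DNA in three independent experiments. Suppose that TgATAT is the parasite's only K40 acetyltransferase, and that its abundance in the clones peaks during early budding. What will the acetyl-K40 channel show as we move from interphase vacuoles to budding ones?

The HA antibody reports the presence of tagged protein, whereas the acetyl-K40 antibody reports the product of its catalysis. The two can track each other only if the tagged enzyme works. A small terminal tag is often tolerated, but this one replaces the acetyl-CoA-binding motif. Without binding its acetyl donor, TgATAT cannot acetylate tubulin. Tachyzoites are haploid and no other K40 acetyltransferase is present, so a correctly edited clone has no remaining source of activity. The Western blot could still show a convincing band, and HA staining could still peak during early budding.

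Acetylation made before editing might persist on stable microtubules, but three passages followed by cloning would dilute it to nothing. Host cells are a more realistic source of signal, since their microtubules and primary cilia carry the same modification. Those structures could overlie vacuoles, but would not follow the parasite's cortical microtubules or daughter buds. They would also make the staining look successful despite an empty parasite channel.

If K40 acetylation is needed for normal replication, correct clones may be sick or unrecoverable, and selection could favour parasites retaining an intact gene copy. Given that clones are obtained, clear parasite acetylation should prompt a search for such a copy.

In correctly edited clones, the acetyl-K40 channel will be at background in both interphase and budding parasites, with no rise accompanying the HA peak. That would reflect inactivation of the enzyme and say nothing about the normal relationship between abundance and acetylation. The construct should be redesigned to put the three HA epitopes at the C terminus, leaving the catalytic domain intact. Acetylation should then be compared with the untagged parent by immunofluorescence, using a parasite tubulin or inner membrane complex marker to identify buds.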